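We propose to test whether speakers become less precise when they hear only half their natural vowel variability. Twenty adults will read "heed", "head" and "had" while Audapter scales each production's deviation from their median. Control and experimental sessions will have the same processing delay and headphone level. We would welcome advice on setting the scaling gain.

Delay is the usual objection, but it is matched across your sessions. My concern is that the design relies on an imposed restraint having a known strength. Restraints are often weaker than their descriptions imply. Mouse cells whose damage regulator p53 is held down by a viral protein still switch on its targets after severe damage, probably because enough escapes.

If your restraint is similarly incomplete, speakers will hear more variability than intended, and a weak manipulation could be mistaken for indifference.

Audapter can indeed attenuate far less than requested. Even gain 0 can leave about half the measured deviation, so 0.5 will probably be too gentle. Pilot at 0, extract formants offline from microphone and headphone recordings, and calculate each speaker's ratio of mean heard to mean produced deviation. Raise the gain only if that ratio falls clearly below 0.5.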